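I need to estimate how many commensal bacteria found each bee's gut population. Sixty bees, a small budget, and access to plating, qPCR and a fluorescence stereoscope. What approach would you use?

I'd feed the bees two fluorescently marked versions of the same strain, one of them rare, and plate each gut to see how often the rare one is missing. This records the founding bottleneck even after the population has grown, which total counts by plating or qPCR cannot do.

Use microbiota-depleted bees, pulled as late pupae and emerged in clean cages. Hand-feed each 5 µl of inoculum in sucrose and PBS, keeping the total dose constant (an OD600 of 0.1 is a reasonable start), and plate the inoculum to confirm dose and ratio. House them singly if survival allows, since cage mates swap bacteria. Otherwise, use several small cages and treat the estimate as including transmission.

Spend 18 bees on a pilot, six each with the rare strain at 50%, 5% and 0.5%, and keep six as uninoculated controls. Use the remaining 36 at a ratio predicted to leave 20 to 40% of guts without it, swapping colours in half to reveal any fitness difference. After five to seven days, homogenise the hindguts, plate dilutions and count colours under the stereoscope. Give the rare strain its own resistance marker if possible, so selective plating can establish absence. Freeze the leftover homogenate in glycerol for replating.

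Mean founder number is −ln(P0)/f, where P0 is the fraction of inoculated bees lacking the rare strain and f is its share of the inoculum. If 30% lack a strain supplied at 5%, that is about 24 founders. With 36 bees, expect a 95% interval of roughly 40% either way. This is an average for that dose, rather than a count for each bee.

If every pilot gut contains both colours, go rarer, or estimate effective founders as f(1−f) divided by the variance in marker fraction between guts, after subtracting counting noise. If your isolate won't take fluorescent markers, use two closely related, equally fit strains and distinguish them by qPCR.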